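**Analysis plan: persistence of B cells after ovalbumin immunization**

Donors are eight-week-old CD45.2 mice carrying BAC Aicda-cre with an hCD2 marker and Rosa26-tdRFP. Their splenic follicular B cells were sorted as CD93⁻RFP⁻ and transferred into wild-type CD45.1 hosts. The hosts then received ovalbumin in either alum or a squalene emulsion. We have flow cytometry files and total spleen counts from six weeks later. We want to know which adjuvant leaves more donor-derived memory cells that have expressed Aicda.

A hasty analysis that discounted IgM⁺ labeled cells as naive background would undercount memory here. That background arises in intact mice when Cre fires in developing B cells, whose naive descendants keep the label after losing CD93. Our donor cells were already mature and RFP⁻ at transfer, and host marrow carries neither transgene. Label was therefore acquired after development, and we will use the conventional gate without a transitional-cell correction.

1. We will select live, single, CD3⁻CD19⁺B220⁺CD138⁻ cells that are CD45.2⁺CD45.1⁻.
2. We will score CD38⁺GL7⁻RFP⁺hCD2⁻ cells as fate-mapped memory, whatever their isotype.
3. We will multiply their frequency among live cells by the live spleen count.
4. We will compare adjuvants with each host as one replicate, reporting the fold difference and its confidence interval.

Reports differ on how much developmental labeling this kind of driver produces, but our design does not depend on that amount. The analyst need only confirm in the routine post-sort purity file that the input was RFP⁻.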